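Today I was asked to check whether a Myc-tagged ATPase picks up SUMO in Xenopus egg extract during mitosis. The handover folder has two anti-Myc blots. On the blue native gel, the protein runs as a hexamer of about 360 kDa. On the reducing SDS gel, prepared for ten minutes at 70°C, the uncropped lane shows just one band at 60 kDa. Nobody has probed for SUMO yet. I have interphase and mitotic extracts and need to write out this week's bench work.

Does the hexamer change how I prepare these samples? It would if it held together in SDS. An assembly that persists through a denaturing gel can keep SUMO out of an antibody's reach even when the tag blots well, and then I would incubate it at length in reducing 2× SDS loading buffer and probe the freed monomers. But the 360 kDa band is on the native gel, where complexes are meant to survive. The SDS lane shows only the 60 kDa subunit. Our ordinary preparation already takes the ring apart, so I'll keep it and skip any heating time course.

First I'll incubate equal amounts of tagged ATPase in interphase and mitotic extract, alongside extract with no tagged protein. I'll stop the reactions in cold buffer containing protease inhibitors and fresh NEM, since losing SUMO to enzymes in the extract is my main risk.

Next I'll capture the protein on anti-Myc beads and wash with NEM present. I'll reserve some mitotic beads, rinse out the NEM, and treat half with SUMO protease and half with buffer alone.

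Everything then goes into reducing sample buffer for the usual ten minutes at 70°C. I'll run two matching gels with inputs and a known SUMO conjugate, probing one blot for Myc and the other for SUMO.

One attached SUMO should put the subunit around 75–80 kDa. I'll believe that band if both antibodies see it, the protease removes it, and the lane without tagged protein lacks it. It may be faint, so I'll take long Myc exposures as well as short ones for comparing recovery.

Finally, I'll repeat with another batch of extract. If the controls work and no shifted band appears, I'll record that no SUMOylation was detectable in these extracts.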